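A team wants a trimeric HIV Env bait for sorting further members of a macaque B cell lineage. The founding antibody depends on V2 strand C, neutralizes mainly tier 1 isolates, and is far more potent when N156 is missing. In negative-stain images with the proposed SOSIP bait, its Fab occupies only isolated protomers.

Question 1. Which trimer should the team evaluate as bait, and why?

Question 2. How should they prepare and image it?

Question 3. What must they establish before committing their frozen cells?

Answer 1. They should evaluate an N156Q trimer that keeps N160 and its existing stabilization. Greater potency without N156, together with the tier 1 preference and strand C dependence, points to an epitope exposed in occluded-open Env. There the protomers have rotated apart without separating, and V1V2 continues to shield V3. The images therefore need not indicate trimer destruction, and a closed bait could miss the desired cells. Deleting the glycan eases the apex and can turn an apparently negative sample into one with clear complexes.

Answer 2. They should first reconstruct the Fab-protomer particles already collected and align them to closed and occluded-open models. Collisions with neighbors in only the closed model justify making the mutant.

They must then measure its PGT145 binding before relying on that resin, because N156 mutants sometimes bind poorly and include more non-native particles. Good binding supports trying PGT145 affinity and size exclusion. Otherwise, they can consider 2G12 affinity and size exclusion if the Env binds 2G12. Both routes require EM confirmation of intact trimers before Fab is added.

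A starting mixture is 36 µg of Fab with 10 µg of trimer in 100 µL, held at 22°C overnight. It is then diluted, fixed in 0.08% glutaraldehyde for five minutes, quenched with Tris, concentrated and stained.

Answer 3. They need to see Fab on assembled trimers, compare that map with both models, and find the same epitope and approach angle as in the protomer reconstruction. Imaging the matched parent with Fab tests whether the glycan mattered. Imaging the mutant alone looks for spontaneous opening, since complexes cannot distinguish capture from induction.

The structural evidence is sparse and low in resolution, and it does not separate glycan effects from strain effects. Failure calls for another Env background with fresh purification checks. Sorting performance needs its own pilot, and this bait is a poor choice for canonical apex broadly neutralizing lineages, which usually require N156.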